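Vancomycin injected into a rat's abdomen is supposed to leave its gut bacteria alone. I've been reading that repeated injections lower bacteria-related blood metabolites much as oral doses do, possibly because some drug arrives through bile. Subtract that arm, and the microbial effect can shrink. Any control that imitates the treatment could do this.

Now for my own job.

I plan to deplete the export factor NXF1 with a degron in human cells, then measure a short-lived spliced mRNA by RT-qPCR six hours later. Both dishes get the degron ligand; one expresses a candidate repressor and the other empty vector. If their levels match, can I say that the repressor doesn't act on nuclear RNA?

My empty-vector dish resembles the injected rats: losing export might already remove the message, leaving me to dismiss a working repressor.

In budding yeast, the nuclear exosome can consume mature mRNA during an export block and mask repression, and deleting RRP6 can restore the signal. Even there results are mixed, so in human cells I can only suspect it. I'll check against cells given no ligand. If the control has collapsed, I'll also deplete EXOSC10, the human Rrp6, and see whether the message returns. Only then will I compare dishes, harvesting after old RNA has mostly decayed and while the control has plenty of spliced transcript.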